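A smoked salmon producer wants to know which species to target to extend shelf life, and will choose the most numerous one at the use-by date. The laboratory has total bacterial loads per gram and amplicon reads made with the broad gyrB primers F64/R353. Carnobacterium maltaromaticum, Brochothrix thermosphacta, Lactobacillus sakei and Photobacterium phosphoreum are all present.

**1. Which reads should the ranking use?**

Use both gyrB and its co-amplified paralogue parE, assigned against references for both genes.

**2. How is each species' load estimated?**

Multiply total load by (its gyrB + parE reads) / (all gyrB + parE reads), without halving. Confirm close rankings by qPCR, since estimates are semiquantitative.

**3. Why could gyrB alone select the wrong target?**

Most Carnobacterium and Brochothrix reads are parE. Discarding them cuts those counts severalfold, while L. sakei loses little and Photobacterium nothing, so either could wrongly rank first.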